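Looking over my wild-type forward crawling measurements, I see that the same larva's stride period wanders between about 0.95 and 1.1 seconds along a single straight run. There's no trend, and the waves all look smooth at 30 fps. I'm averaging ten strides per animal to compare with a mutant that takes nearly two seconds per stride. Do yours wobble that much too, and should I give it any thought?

That much wobble is normal for a crawling larva, and it needs no fixing. A range of 0.95 to 1.1 seconds is only about 7% either side of the middle. At 30 fps it spans four or five frames, and one or two of those can come simply from deciding where a stride starts. With smooth waves and no trend, ten strides gives you a mean good to a few hundredths of a second, against a mutant difference of nearly a second.

Carry on averaging ten strides from straight runs, and treat each larva's mean as one data point. Any spare effort is better spent on more animals than on more strides.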